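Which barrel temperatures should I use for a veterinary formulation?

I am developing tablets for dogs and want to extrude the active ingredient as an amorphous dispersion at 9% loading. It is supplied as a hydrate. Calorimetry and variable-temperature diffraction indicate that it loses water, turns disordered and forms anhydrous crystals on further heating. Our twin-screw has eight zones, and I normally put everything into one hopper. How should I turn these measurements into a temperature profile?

Take the hydrate out of that hopper and feed it downstream, into polymer that you have already melted and cooled, immediately before a 90° kneading block. Its disorder only helps if fluid polymer is there to absorb it. With a shared hopper, the drug can reach its anhydrous crystalline form before the carrier has melted.

Use your early zones and two kneading blocks to melt polymer with plasticizer. From the second feed port through the die, choose a temperature inside your measured dehydration range and short of recrystallization. Check the actual melt, allowing for it to run 5–10 °C high, and use enough plasticizer for approximately 1,000–10,000 Pa·s.

Don't let the powder dry out while it waits. For each kilogram of dry product, feed 90 g divided by (1 − the hydrate's water fraction).

Your compound may behave differently from the one drug on which this approach rests. Extrude its anhydrous form at the same settings and compare the two with a polarizing microscope. If crystals persist, try more intense kneading or a lower loading before hotter zones.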